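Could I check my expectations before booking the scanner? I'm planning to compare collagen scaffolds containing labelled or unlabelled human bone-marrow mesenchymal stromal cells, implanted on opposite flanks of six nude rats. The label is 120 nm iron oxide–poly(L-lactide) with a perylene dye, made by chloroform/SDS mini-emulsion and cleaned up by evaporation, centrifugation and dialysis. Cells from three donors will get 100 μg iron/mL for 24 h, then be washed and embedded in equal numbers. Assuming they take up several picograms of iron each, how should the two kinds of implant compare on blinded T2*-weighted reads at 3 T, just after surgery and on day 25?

Several picograms per cell is plenty for 3 T. A million cells would carry several micrograms of iron, enough to dephase the water in and around a small scaffold.

Could that load kill the cells or set off apoptosis later? It would take substantial free iron or leftover chloroform or SDS. Your clean-up removes most of those reagents, polylactide degrades slowly, and stromal cells generally tolerate this much iron well, so I wouldn't expect meaningful losses. The contrast also comes from the iron itself, so a few deaths wouldn't alter the read, though darkness alone can't establish survival.

Over 25 days, division mostly shares the particles among cells within the same implant, and clearance is slow. Blood or air may leave dark spots just after surgery, but both flanks share that.

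The labelled implants should therefore be clearly darker than their unlabelled partners at both scans, probably with blooming beyond their edges. Expect some possible fading or shrinkage by day 25, with blinded readers still able to pick the labelled side.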